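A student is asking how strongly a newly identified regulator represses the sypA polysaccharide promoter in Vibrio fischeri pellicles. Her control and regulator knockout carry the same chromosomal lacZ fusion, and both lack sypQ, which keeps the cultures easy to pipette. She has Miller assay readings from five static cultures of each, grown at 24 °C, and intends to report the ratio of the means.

Let intact wild-type activity be A. Losing the regulator multiplies it by R, losing sypQ by Q, and losing both by R × Q × I, where I represents interaction. Her ratio is therefore ARQI/AQ = RI. Sharing the deletion cancels Q but leaves I, which can make almost no effect look twofold, however often she replicates.

She should measure R in sypQ-intact strains, grown statically and dispersed thoroughly. Running both pairs together gives I as her original ratio divided by R. Evidence for such interactions is narrow, so I must be measured.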